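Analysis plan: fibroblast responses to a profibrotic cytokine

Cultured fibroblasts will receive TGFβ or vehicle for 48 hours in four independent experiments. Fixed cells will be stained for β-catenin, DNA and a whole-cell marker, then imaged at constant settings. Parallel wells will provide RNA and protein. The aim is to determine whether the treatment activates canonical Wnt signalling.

**Primary outcome.** We will compare the per-cell nuclear:cytoplasmic ratio of β-catenin. TGFβ can increase this protein throughout a fibroblast without inducing Wnt transcription, so nuclei may brighten whether or not the pathway is active. Division removes a proportional increase and leaves nuclear enrichment. Dephosphorylated "active" β-catenin, LEF1, TCF7 and collagen I will not count as confirmation, because they too can rise without activation.

**Controls.** Every experiment will include vehicle, secondary-only cells, and APC knockdown alongside non-targeting siRNA. Real activation also stabilises cytoplasmic β-catenin, so the knockdown will establish whether our ratio responds and how far.

**Measurement.**

1. Nuclei will be segmented on DAPI and cell outlines on the whole-cell marker. Cytoplasm is the cell with its nucleus removed.
2. Mean β-catenin intensity will be recorded in both regions, and each region's background will come from secondary-only cells.
3. Each cell's ratio will be (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Omitting the subtraction would push values towards one, particularly in faint cells.
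4. Median ratios will be calculated for each condition within each experiment, and TGFβ will be compared with vehicle, paired by experiment.
5. Both compartment intensities will be presented with the ratio.

**Decision rules.** An increase in both nuclear intensity and the ratio will support activation. Brightening of both compartments with an unchanged or reduced ratio will be reported as accumulation without nuclear enrichment. If the positive control fails to move the ratio, the imaging will be considered inconclusive.

**Verification.** Should cell spreading change, we will repeat the calculation using a perinuclear ring as cytoplasm. Support for this approach comes largely from one cell line at one time point, and other laboratories report mixed results. We will therefore test our conclusion against AXIN2 expression under matched serum conditions. A flat ratio will not exclude weak, transient or noncanonical signalling.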